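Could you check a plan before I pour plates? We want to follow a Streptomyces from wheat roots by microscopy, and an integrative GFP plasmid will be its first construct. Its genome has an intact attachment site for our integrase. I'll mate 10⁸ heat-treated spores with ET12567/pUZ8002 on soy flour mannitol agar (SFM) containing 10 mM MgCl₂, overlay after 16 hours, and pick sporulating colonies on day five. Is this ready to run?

Most people would ask whether the plasmid has anywhere to integrate, and your genome sequence answers that.

What makes me hesitate is that you are staking an untried organism on a single set of conditions. A method becomes standard by working in familiar strains, and in a newcomer it can fail outright even though the cells look healthy. Your agar, donor and picking rule are all inherited in this way. Each could lower your recovery, perhaps to zero, and you might drop your root colonizer in the belief that it can't be tagged.

Change the agar plan first. An isolate can give no exconjugants on SFM and yet give them readily on casein starch agar. Nobody knows why, or whether yours is such an isolate, so pour both now. Per liter, use 10 g starch, 1 g casein, 0.5 g K₂HPO₄ and 15 g agar, at pH 7, with the same 10 mM MgCl₂.

Next, add S17-1 as a second donor on both media. Your nonmethylating donor helps if the recipient restricts methylated DNA, but otherwise the methylating S17-1 may give ten to thirty times more colonies.

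Finally, wait at least ten days, and don't insist on spores. Added magnesium can leave real exconjugants shiny, creamy and bald. Move those to selective agar without added magnesium or calcium, where they should recover, and amplify both integration junctions.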